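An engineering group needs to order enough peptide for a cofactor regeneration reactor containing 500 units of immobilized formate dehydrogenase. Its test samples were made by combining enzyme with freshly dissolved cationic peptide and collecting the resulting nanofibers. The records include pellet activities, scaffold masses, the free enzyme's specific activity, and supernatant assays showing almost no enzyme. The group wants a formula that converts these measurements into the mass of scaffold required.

Start with what produces the pellet's activity. If a mass E of enzyme has specific activity s, a fraction c is captured, and the captured enzyme retains a fraction f of its activity, then A = sEcf. For scaffold mass m, active loading is L = A/(sm) = Ecf/m. The reactor therefore needs a scaffold mass M = 500/(sL).

The empty supernatants put c near one but say nothing about f. These samples exposed the enzyme to peptide monomers, which can be inhibitory even when completed fibers are benign. Since M varies as 1/f, retaining a tenth of the activity means buying ten times the scaffold. Stored powder may do better through partial assembly, but too unpredictably for planning.

An enzyme can bind an oppositely charged, finished surface, so c can remain high without that exposure. This leads to the procedure.

1. Test the cause by comparing enzyme alone against enzyme with fresh monomer or isolated fibers at equal peptide concentrations. The effect is established only for RubisCO with a few peptides, and its mechanism is unknown. If monomer is harmless, the existing route may serve.
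2. Otherwise, build the fibers first. Briefly sonicate 2.5–5 mM peptide in a compatible buffer and let it stand for three days at room temperature.
3. Remove the remaining monomer, since assembly alone leaves some behind. Spin at about 400,000 g for an hour at 4 °C and take up the pellet in new buffer.
4. Introduce a range of enzyme amounts to a fixed scaffold mass. Hold for 16–20 hours at 4 °C, then collect and resuspend the fibers.
5. Assay the pellets, along with supernatant protein and activity. Pellet activity divided by matched free-enzyme activity gives the recovery, cf. Avoid loads that sediment within five minutes at 8,000 g, which suggests precipitation.
6. Verify retention after washes with up to 300 mM salt, and replicate across peptide batches.

Calculate M from the highest reproducible L, then allow for peptide discarded in step 3. Do not assume that attachment improves heat stability.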